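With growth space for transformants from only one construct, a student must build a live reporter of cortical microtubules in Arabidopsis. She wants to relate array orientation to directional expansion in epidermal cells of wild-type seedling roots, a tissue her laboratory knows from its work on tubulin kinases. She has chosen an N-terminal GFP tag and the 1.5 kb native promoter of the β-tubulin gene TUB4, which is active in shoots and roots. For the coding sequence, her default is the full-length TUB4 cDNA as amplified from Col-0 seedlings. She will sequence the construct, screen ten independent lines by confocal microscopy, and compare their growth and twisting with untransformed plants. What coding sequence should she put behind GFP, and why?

She needs GFP-tubulin to enter root cortical microtubules well enough to show their orientation without altering expansion. The native promoter should provide expression, sequencing will catch cloning errors, and comparing growth and twisting should expose a disruptive tag or dose.

However, a correctly sequenced, fluorescent, normally growing line could also be one whose fusion mostly stays out of microtubules. Promoter activity does not ensure incorporation, and GFP-tubulin in roots is prone to giving diffuse cytoplasmic fluorescence. Her confocal screen would reveal that, but only after the growth space was spent. Ten lines vary insertion site and expression level, yet all make the same protein and could share the same failure.

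Could the coding sequence affect this? Here the tubulin kinases matter. NEK6, which is active in roots, phosphorylates β-tubulin and destabilises cortical microtubules, and phosphorylation at Thr166 of TUB4 disfavours its presence in the polymer. The default cDNA retains that site, and her wild-type plants retain the kinase. Replacing the threonine with alanine should shift the tagged protein towards microtubules, whereas simply expressing more could add background.

The opposing risk is that tubulin escaping this regulation alters the arrays she wants to measure. But the fusion will be mixed with normally regulated tubulin from the endogenous genes, and her planned comparison already lets her reject lines that twist or grow abnormally. That risk should fall with dose, so choosing among ten lines can help, while it is less likely to rescue poor incorporation. Better contrast remains an expectation until she images the roots, but with one attempt the balance favours the substitution.

She should put full-length TUB4 cDNA carrying the non-phosphorylatable T166A substitution behind GFP.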